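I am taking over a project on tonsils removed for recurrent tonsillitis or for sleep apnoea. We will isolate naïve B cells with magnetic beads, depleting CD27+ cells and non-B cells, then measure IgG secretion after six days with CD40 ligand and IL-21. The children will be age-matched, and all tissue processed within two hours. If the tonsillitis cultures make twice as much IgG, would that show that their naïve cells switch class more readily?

The obvious worry is that older children have more mature responses, but the matching takes care of that. What holds my attention is that the preparation is defined by lacking a marker. Everything else that lacks it comes along too, and the amount of that remainder may depend on the very condition being studied. Two preparations can then behave differently although their target cells are identical.

Here the passengers would be CD27-negative memory cells, some already switched to IgG. If repeated infection leaves more of them, the tonsillitis cultures will secrete more, and I would be describing switching that took place in the child as switching in my dish.

For beads and tonsils, I can only suspect this. Even in blood the findings are mixed: naïve gates drawn on sequencing-based protein data can contain some 30% memory cells, shifting with disease, whereas fluorescence sorts look much cleaner, without explanation.

So the IgG result alone would not support the claim, and confirming that the cells are CD27-negative would add no proof of identity. I will save cells from every child before culture and sequence their receptors, scoring both isotype and mutations per sequence so that unswitched memory is counted too. If the groups differ, I will include memory content in a sensitivity analysis. Only demonstrated contamination would justify piloting a sort with CD20, CD21 and CD24 gates. Their support is computational, they reduce recovery, and I would still have to compare contamination between groups afterwards.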